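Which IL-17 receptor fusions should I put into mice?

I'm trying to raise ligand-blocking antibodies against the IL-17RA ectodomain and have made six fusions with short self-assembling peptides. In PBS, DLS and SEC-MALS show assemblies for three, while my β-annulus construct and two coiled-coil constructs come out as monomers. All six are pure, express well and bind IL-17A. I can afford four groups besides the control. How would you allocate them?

The standard approach is to advance only visible assemblies, but it can give false negatives. A fusion that is monomeric by both your methods may still beat unfused antigen substantially on titer and neutralization. Nothing you describe justifies dropping any of the six on quality.

I'd run two assemblers and two apparent monomers, covering different peptide families with prior evidence of assembly.

To rank them, put IL-17A on an SPR chip and compare each with unfused ectodomain (200 nM, two minutes on, fifteen off, roughly six repeats). Plot ln(response/response at dissociation onset) over time. A reproducibly flatter line is a bonus, though never a requirement.

With a few extra mice, you could also inject comparably labeled fusion and unfused protein into opposite footpads and image the popliteal nodes. Continue for three days or more, as better retention may emerge late.

Both readouts rest on sparse evidence, so see whether they agree with your immunization. Keep domain boundaries, dose and adjuvant identical to the unfused control, and measure blocking, antigen titers and anti-scaffold antibodies.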